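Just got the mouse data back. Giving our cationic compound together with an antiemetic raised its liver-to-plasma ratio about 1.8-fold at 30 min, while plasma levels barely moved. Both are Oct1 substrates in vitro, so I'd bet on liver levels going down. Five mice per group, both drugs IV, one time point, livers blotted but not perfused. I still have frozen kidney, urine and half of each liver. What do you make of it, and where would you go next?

My best bet is that the antiemetic blocks your compound's exit from the liver more than its entry. Sharing Oct1 only lowers uptake if unbound concentrations are high enough to compete, and some antiemetics, notably ondansetron, inhibit MATE1 much more potently than OCT1. Blocking canalicular Mate1, or possibly P-gp, can raise liver levels with little change in plasma.

Next likeliest is inhibited hepatic metabolism, if your compound is appreciably metabolised. Oct1 also carries drug back to blood, and a second substrate can slow that exit even well below its uptake Km, possibly by blocking from inside. This depends on the pair and is uncertain in intact liver. A timing effect is also possible, since one point cannot separate greater exposure from a delayed peak. Skipping perfusion is unlikely to matter, because residual blood mostly dilutes the signal from a compound concentrated in liver. Do check the individual animals and the confidence interval on the log ratios, as one mouse can sway a group of five.

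Start with the freezer. Measure parent, main metabolites and antiemetic in liver, and parent in kidney and urine. A higher kidney-to-plasma ratio with less drug in urine would support Mate1 inhibition, although urine is hard to interpret without a complete, timed collection. A lower liver metabolite-to-parent ratio points to metabolism. If your assay counts total radioactivity, separate parent first, as you could be seeing retained metabolites.

Then run antiemetic IC50 curves in mouse Oct1 and Mate1 cells using your compound as substrate, and check its stability in mouse microsomes with and without antiemetic. Compare Oct1 potency with unbound plasma levels, and Mate1 potency with unbound liver levels. Weak uptake inhibition does not rule out slowed Oct1 efflux, so also preload Oct1 and empty-vector cells, wash, and measure retention at 0, 0.5, 2, 5 and 10 minutes with and without antiemetic. If none of these fits, test P-gp.

For the next mouse study, sample at about 5, 15, 30, 60 and 120 minutes, with four or five mice per point and pyrimethamine as a Mate1 inhibitor control. Timed bile collection is the most direct test, because biliary clearance calculated against liver concentration should fall if canalicular exit is blocked. Include human MATE1 and OCT1 in vitro before extrapolating to patients, in whom plasma monitoring could miss this kind of interaction.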